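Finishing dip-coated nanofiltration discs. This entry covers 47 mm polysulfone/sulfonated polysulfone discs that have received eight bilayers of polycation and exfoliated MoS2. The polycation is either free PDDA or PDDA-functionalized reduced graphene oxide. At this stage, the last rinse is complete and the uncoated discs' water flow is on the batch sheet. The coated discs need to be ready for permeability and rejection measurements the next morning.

1. Heat the rinsed discs at 60 °C for 10 minutes, because coatings that have never dried can peel off underwater.
2. Remove them promptly, because a dehydrated support loses its permeability. Even correct timing costs about a fifth with the nanosheet polycation, and about twice that with free PDDA.
3. Transfer them to storage water only now, so that drying precedes soaking.
4. Inspect for floating brown film and bare patches alongside an undried spare, since this treatment rests on limited visual evidence.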